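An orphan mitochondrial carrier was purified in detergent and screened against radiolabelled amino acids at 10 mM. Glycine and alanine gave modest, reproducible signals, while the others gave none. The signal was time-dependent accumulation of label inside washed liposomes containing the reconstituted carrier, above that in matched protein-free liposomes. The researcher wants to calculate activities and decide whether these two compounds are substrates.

A melting shift reflects stability, which 10 mM glycine or alanine can raise nonspecifically by about 0.5–1°C. Such data need comparison with carriers that have unrelated substrates. Here, however, the signal counts molecules that crossed a membrane, so that problem does not arise.

Total counts equal background plus carrier-mediated uptake, and protein-free liposomes supply the background. Therefore, over the initial linear period:

Rate = (carrier counts − protein-free counts) / (counts per mole × time × protein mass).

Calculate this as usual, and report both compounds as transported under these conditions.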